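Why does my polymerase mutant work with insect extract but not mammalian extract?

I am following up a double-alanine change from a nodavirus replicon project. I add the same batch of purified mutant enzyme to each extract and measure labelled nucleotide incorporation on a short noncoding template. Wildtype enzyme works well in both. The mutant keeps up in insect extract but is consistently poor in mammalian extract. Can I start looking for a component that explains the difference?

Most people would first normalize to wildtype and then mix the extracts, and that is the right approach here.

You would need an earlier step if this pattern came from replicons in cells. There, the polymerase copies its own gene, so revertants can take over in one host and make essential residues appear optional. You would sequence the replicated RNA before proposing a mechanism. Your enzyme is purified protein, however, and its template encodes nothing. No copying error can change the enzyme in the tube.

Match the temperature, salt, magnesium and total extract protein, and measure initial rates. Subtract a no-enzyme blank for each extract, then divide the mutant rate by the wildtype rate. Confirm the contrast with independently prepared extracts.

Next, titrate one extract into the other, with buffer dilutions as controls. Rescue by insect extract suggests a helpful component, whereas suppression by mammalian extract suggests an inhibitor or degradation. Blot the enzyme after incubation to check that it survives, and then fractionate whichever extract carries the effect.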